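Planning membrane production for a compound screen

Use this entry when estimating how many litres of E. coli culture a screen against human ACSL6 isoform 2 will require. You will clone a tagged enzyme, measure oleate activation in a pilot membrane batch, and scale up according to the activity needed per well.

1. Choose N-terminal hexahistidine and keep the C-terminus native. A C-terminal S-tag yields roughly tenfold less activity per enzyme in these membranes, which could greatly inflate your estimate. Whether placement or tag type is responsible is undecided.
2. Compare your construct with separately expressed, clearly active untagged enzyme, because results differ between labs. Subtract empty-vector rates and normalise with one anti-ACSL antibody, so that expression differences cannot mislead you.
3. Scale up the tagged form if it matches, and the untagged form otherwise. Set culture volume to total activity required divided by that form's activity per litre.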